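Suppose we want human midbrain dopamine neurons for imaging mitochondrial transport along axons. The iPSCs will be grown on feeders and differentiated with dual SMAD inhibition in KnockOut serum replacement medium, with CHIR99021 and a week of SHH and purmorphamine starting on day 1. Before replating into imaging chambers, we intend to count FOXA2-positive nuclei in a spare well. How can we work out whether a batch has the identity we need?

Begin with what the count records. Each nucleus scores as positive once its staining passes a threshold. When nearly all have passed for FOXA2, that percentage has little room to report any further change in the cells.

Further change does occur. In feeder-free midbrain differentiation of at least one human line, maintaining purmorphamine lifts EN1 to around half the cells by day 13, well above its level after early withdrawal. FOXA2, LMX1A and OTX2 percentages are equally high either way.

It follows that matching FOXA2 counts can conceal quite different populations, and that our score must include EN1. Because EN1 also occurs outside the dopaminergic lineage, we require LMX1A in the same cell:

Score = EN1/LMX1A double-positive nuclei ÷ all nuclei.

Feeder-grown cells in serum replacement need not respond identically, so we turn this reasoning into a test.

1. Titrate CHIR99021 in our medium. The doses of 0.8 µM from day 0 and 7 µM on days 11 to 16 belong to Neurobasal/B27 without serum replacement.
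2. Stain the normal harvest for EN1, LMX1A, FOXA2 and OTX2. A high score means the schedule can stay.
3. If EN1 is the only weak marker, split a single differentiation between the normal withdrawal and 2 µM purmorphamine continued to the end of patterning. This is the decisive comparison, so hold SHH, CHIR99021 and the day 1 start constant.
4. Score both arms on day 16. Time and late WNT stimulation might let the shorter exposure catch up, which an earlier count would miss.
5. Check that FOXA2 and OTX2 remain high.

If extension brings no gain or costs us either marker, we keep our withdrawal day, harvest on day 16 and tune the CHIR99021 boost should EN1 still be low. If it wins cleanly, and does so in two further differentiations, we use continuous purmorphamine for the imaging batches.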